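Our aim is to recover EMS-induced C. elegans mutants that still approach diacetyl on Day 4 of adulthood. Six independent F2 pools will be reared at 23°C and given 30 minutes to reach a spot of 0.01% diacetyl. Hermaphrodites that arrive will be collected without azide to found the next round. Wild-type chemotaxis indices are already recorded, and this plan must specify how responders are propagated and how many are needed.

Every pool will be exposed to 25 µM FUdR between hours 48 and 72 after bleaching, then washed onto seeded plates without drug. Responders will be crossed to unmutagenized Day 1 males at hour 144. Males replace exhausted self-sperm, while the temporary exposure can lift yield above that of a drug-free cross. Because support is limited, a wild-type pilot will compare treated and untreated animals, both mated and unmated, for viable brood size and fraction fertile. The number collected will equal the desired number of mothers divided by the treated, mated fertile fraction.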